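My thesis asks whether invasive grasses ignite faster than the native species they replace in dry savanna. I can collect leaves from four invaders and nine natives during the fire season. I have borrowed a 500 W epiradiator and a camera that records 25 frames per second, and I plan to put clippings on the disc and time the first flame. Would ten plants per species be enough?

Ignition delays can separate species only when they last clearly longer than placing the sample. Grass touching a 500 W disc can light instantly, in which case even a hundred plants would tell you little.

So slow the heating before choosing a sample size. Mount a 2-mm wire screen about 1 cm over the disc, and use a thermocouple to confirm 370–400 °C at the empty screen. Keep vertical airflow at 0.1 m/s, and burn 0.2 g of 2-cm clippings each time. Delays should be around one to four seconds, which your camera can resolve.

This recipe has not been widely checked, so run a pilot with your extremes. Lift the screen if the driest, narrowest leaves flash immediately, and bring it down if the wettest, broadest ones never flame. Leave it there afterwards, and use the pilot variance to decide whether ten plants will do.

Burn oven-dried as well as fresh leaves from each plant, because an apparent invader effect could just reflect moisture at collection.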